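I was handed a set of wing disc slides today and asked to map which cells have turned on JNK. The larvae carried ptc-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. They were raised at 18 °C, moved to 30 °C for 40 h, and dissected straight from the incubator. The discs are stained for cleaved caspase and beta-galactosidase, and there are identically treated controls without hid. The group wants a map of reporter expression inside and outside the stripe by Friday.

My first question is whether such a long induction could hide any responding cells. That happens when hid is allowed to kill. Cells far into apoptosis lose puc-lacZ signal, probably through the death process itself, so a long pulse can make the response seem confined to survivors. Fixing right after a brief pulse misleads too, because the reporter trails caspase activation by hours. For that kind of ablation I would start with about 6 h of heat and 6 h of recovery.

These larvae, however, express p35 in the same cells as hid. It blocks the effector caspases, so the cells stay undead and keep their reporter. Forty hours is also ample time for beta-galactosidase to accumulate. I have no reason to request a shorter pulse or a recovery series, and I will use the slides as they are.

I will image both genotypes with the same settings, outline the stripe from GFP, and mark the cells whose lacZ exceeds the control level on either side of that boundary. Caspase staining gets its own column, since undead cells can stain without dying. Then I will draw the map.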